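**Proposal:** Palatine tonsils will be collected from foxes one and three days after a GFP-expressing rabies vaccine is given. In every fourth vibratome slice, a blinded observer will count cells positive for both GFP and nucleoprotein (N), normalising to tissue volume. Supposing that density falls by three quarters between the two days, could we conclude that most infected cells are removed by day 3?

**Review:** This definition admits a cell only while two signals are visible together. Such a rule is governed by whichever signal vanishes first, so the count can drop although the cells remain.

In fox tonsil, the limiting signal is GFP. It matches N on day 1, but from day 2 some intensely stained cells lack it, probably because N inclusions outlast the soluble reporter. The proposed fall could thus reflect removal, loss of fluorescence, or both, in unknown proportions.

Define infection by cytoplasmic N regardless of GFP, and locate foci by N too. Record GFP afterward, then plot N-based density, GFP-based density and the N-only fraction for each day. Steady N counts beside falling green counts would suggest reporter loss. Claim removal only to the extent that the N-based density itself declines.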